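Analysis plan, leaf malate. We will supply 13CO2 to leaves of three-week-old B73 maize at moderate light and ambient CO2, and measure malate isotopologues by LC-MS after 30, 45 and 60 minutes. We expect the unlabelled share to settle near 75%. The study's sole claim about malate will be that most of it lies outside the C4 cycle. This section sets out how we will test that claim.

The claim requires only that active malate be less than half of the total, so a ceiling is enough.

A plateau provides that ceiling. In maize at moderate light it includes slowly labelled malate, and can be more than double the estimate from early labelling. That matters when the pool size itself is reported. The default then is to regress unlabelled malate (%) on unlabelled aspartate (%) over 0–20 s and take 100 minus the intercept, assuming that active malate and aspartate label equally fast. Because laboratories differ on the gap, such a report should compare both estimates.

Here, a smaller active pool would only put more malate outside the cycle. We will therefore confirm that the unlabelled percentage is level from 30 to 60 minutes and calculate its mean and 95% confidence interval across plants. We will describe 100 minus that mean as the maximum active share. With the unlabelled interval wholly above 50%, we will conclude from the plateau alone that most malate is outside the C4 cycle.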